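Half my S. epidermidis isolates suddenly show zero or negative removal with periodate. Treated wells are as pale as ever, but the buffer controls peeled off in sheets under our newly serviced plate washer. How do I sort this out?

The washer is almost certainly stripping your controls. Removal is calculated relative to the buffer wells, so once those peel, they read as low as the treated wells and you get zero or negative values. The service probably changed the dispense speed, aspiration height or saved program, or cleared the nozzles so that they now deliver a stronger jet. Thick, cohesive biofilms tend to lift as sheets, which could explain why only half the isolates are affected.

To confirm it, grow duplicate plates with three affected isolates and one unaffected one, including buffer and periodate wells. Put one through the washer and wash the other by hand, running 200 µl PBS slowly down the wall three times and aspirating from the edge. Look at the wells before washing and after each cycle. If the hand-washed controls stay intact and removal returns to normal, you have your answer and can carry on by hand meanwhile.

Ask the engineer what changed and restore the old settings if they were recorded. Otherwise, start with the lowest dispense rate, aim at the wall, and turn off shaking and any bottom wash. Slow the aspiration and position the tips near the edge, about 2 to 3 mm above the bottom. Peeling during filling implicates the jet, whereas holes or scratches under the tips implicate aspiration height. Test the settings on a whole plate of one fragile isolate, since losses along particular rows or columns reveal a misaligned head or faulty pins.

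If the controls peel with hand washing too, check whether the buffer, medium or plate lot changed, and make sure the plates are still tissue culture treated.

Repeat the runs made since the service, including isolates that looked fine, because partial loss also understates removal. Don't substitute old control values or fix the biofilms before treatment, as fixation changes their susceptibility. For future plates, set a minimum acceptable buffer-control reading for your reference strain and reject any isolate's result if its controls visibly peel.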